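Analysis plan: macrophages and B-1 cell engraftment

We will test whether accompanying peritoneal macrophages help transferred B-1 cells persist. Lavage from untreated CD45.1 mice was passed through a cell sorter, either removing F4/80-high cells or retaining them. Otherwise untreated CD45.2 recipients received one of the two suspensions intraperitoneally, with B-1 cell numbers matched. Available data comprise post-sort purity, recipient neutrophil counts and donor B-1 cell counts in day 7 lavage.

The standard analysis credits a group difference to the missing cavity macrophages, which can mislead after injected clodronate liposomes because even low doses also kill Kupffer cells. In this experiment, removal took place in a sorter and no animal received a depleting agent, so the standard analysis is appropriate.

We will verify sort purity and compare log-transformed donor B-1 counts between groups, treating each recipient as one observation. The ratio of geometric means, with its 95% confidence interval, will be reported as the effect of omitting macrophages from the graft.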